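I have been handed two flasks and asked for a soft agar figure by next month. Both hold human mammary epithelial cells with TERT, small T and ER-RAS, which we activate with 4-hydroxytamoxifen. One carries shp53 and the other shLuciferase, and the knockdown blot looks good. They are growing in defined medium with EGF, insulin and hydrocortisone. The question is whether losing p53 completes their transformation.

My instinct is to make the agar with their growth medium. But with those supplements always present, shLuciferase cells may form colonies freely, and I could miss a real p53 effect. I need three days of active RAS without supplements at the start to bring that background down.

I will expand without inducer, wash in unsupplemented medium, and seed in 0.35% agar over 0.6%. Both layers and the overlay get 4-hydroxytamoxifen, and none gets EGF, insulin or hydrocortisone. On day 3 I will restore all three, keeping the inducer. A 1 mL feed over 3 mL of agar equilibrates to about quarter strength, so volumes must match. Then I will feed complete medium with inducer every two to three days and count around day 21.

Three days is not a proven optimum, so I will include continuously supplemented and uninduced wells for both lines. Adherent plates will let me check RAS activation and survival during withdrawal. My legend must mention the deprivation, because I may also be measuring stress tolerance.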